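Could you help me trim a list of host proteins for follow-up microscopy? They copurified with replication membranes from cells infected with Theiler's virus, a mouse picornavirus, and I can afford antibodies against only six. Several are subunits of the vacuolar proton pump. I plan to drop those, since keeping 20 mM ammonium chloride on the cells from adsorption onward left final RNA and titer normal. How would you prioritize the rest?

What catches my eye is that all your treated cells met the drug at the beginning of infection. Normal output under those conditions can coexist with severe inhibition when that dose first arrives during exponential growth. You could be discarding relevant candidates, so settle this before ordering.

Use a synchronized growth curve to find when RNA and titer take off. Give separate cultures their first 20 mM dose after adsorption, just ahead of takeoff, in mid-climb, as the climb ends and after leveling off. Keep the middle additions close, since sensitivity can disappear within a sixth of a cycle. Change control media in parallel, collect everything together, and calculate log10(treated/control) for each start. Measure vesicle pH too.

If a later dose inhibits, repeat it with bafilomycin. Agreement, with confirmed neutralization, earns a pump subunit one of your six places. If every start is harmless despite neutralization, you can reasonably demote the pump as an acidifier. Nobody knows how common this masking is, so keep those subunits listed meanwhile, and rank the others by reproducible enrichment over uninfected membranes.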